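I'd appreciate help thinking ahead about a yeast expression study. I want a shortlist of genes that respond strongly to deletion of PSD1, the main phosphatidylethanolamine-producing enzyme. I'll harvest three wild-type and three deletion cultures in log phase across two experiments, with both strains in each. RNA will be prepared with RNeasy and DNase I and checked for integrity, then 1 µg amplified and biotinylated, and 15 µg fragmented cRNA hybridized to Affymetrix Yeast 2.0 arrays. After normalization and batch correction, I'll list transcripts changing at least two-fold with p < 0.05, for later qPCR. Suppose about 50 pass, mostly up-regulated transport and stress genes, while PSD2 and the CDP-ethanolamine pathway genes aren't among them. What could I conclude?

Let's ask what it takes to miss our list. A transcript can change by less than two-fold, or change more but be too noisy to pass with three cultures. Arrays also compress ratios somewhat, so a 1.5-fold rise in PSD2, or even one just over two-fold, could slip through. Would that spoil our aim? We want strong responders, and a four-fold induction of a measurably expressed gene is unlikely to hide. We can look directly at the estimates and intervals for PSD2, EKI1, ECT1 and EPT1, and confirm that their signals exceed background. Modest changes would matter only if we claimed that there was no compensation.

Could our hits instead be batch effects or chance? Both strains appear in each experiment, so we can separate batch from genotype. An unadjusted p < 0.05 across nearly 6,000 genes would admit hundreds of chance hits alone, but also requiring two-fold should remove most of them in well-behaved cultures. The planned qPCR will deal with the remaining borderline candidates.

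We can conclude that, under these growth conditions, deleting PSD1 produces a limited set of strong transcript changes, mostly increases in transport and stress genes, with no strong induction detected in the alternative phosphatidylethanolamine pathways. That is a sound shortlist, though some responses may be indirect consequences of altered mitochondria or growth. The alternative routes could still carry more flux through existing enzymes, which would take lipid labelling to establish. We should confirm that the PSD1 signal has dropped to background, then take the strongest, most consistent hits to qPCR.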